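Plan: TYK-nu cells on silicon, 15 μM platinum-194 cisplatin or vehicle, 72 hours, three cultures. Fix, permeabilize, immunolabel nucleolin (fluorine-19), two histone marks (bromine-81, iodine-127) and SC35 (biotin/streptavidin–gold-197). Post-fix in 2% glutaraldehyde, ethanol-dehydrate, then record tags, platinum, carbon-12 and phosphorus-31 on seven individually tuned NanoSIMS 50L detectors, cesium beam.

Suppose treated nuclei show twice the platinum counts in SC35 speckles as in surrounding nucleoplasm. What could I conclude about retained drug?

Let's start with the awkward coincidence: the speckles carry gold, and that is where we see extra platinum. Could gold be leaking into its channel? We're comparing masses 197 and 194 on a magnetic sector instrument that resolves small fractions of one mass unit. Leakage would have to rival the whole nucleoplasmic platinum signal from three units away, which is very unlikely, and gold adducts are heavier still. Our stained vehicle cells also carry the same labels, so they would reveal any leakage, platinum impurity or molecular ion at 194.

Next, could speckles simply yield more ions? We'd need a doubling from local density or sputtering behavior. Both regions are fixed organic material in the same nucleus, so we'd expect a smaller difference, and carbon-12 lets us check for a general rise. We shouldn't normalize to phosphorus, because speckles are DNA-poor and that could inflate the enrichment.

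Finally, what survives preparation? Permeabilization and ethanol remove free cisplatin, while platinum bound to fixed proteins and nucleic acids largely stays. That loss could badly distort a map of total drug, but we're asking about the retained fraction.

So, with vehicle background low and carbon showing no matching doubling, we can conclude that retained, cisplatin-derived platinum is about twofold enriched in SC35 speckles over surrounding nucleoplasm after 72 hours. That doesn't identify its binding partners, show that it remains active, or mean that most nuclear platinum is in speckles.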